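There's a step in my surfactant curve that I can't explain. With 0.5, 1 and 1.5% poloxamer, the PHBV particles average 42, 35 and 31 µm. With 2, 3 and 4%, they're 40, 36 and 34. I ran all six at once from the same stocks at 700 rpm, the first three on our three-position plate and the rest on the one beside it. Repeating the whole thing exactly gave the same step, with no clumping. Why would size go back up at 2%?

My bet is that the step comes from the change of stir plate. It falls exactly where you switch plates, and within each set the size drops smoothly with more poloxamer, as it should. The second plate is probably mixing less vigorously, since two dials set to 700 rpm needn't give the same speed, and a weaker magnet or an off-centre beaker can make the bar wobble or skip. Repeating the same layout would reproduce the step.

The quickest test is to run 1.5% and 2% on both plates from the same stocks. If the second plate gives larger particles at both concentrations, you have your answer. Your first three points suggest that 2% should come out at around 28 to 30 µm on the first plate.

Use matching beakers, stir bars and fill volumes for that test, because the next likeliest cause is that the second set also gets slightly different equipment. Check the liquid temperatures too, as a plate that runs warm changes how quickly the solvent leaves and the droplets set.

If 2% gives larger particles on both plates, the effect is in the formulation. Micelle formation or a change in viscosity could play a part, though neither readily explains a jump followed by a second decline. In that case, check your dilutions, make fresh stock and run 1.5, 1.75, 2 and 2.5% in one position.

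For the final curve, run all six concentrations on one plate, three at a time, with three replicates each and the concentrations shuffled between runs and positions. Keep your existing data as two separate series, since each still shows the surfactant effect.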